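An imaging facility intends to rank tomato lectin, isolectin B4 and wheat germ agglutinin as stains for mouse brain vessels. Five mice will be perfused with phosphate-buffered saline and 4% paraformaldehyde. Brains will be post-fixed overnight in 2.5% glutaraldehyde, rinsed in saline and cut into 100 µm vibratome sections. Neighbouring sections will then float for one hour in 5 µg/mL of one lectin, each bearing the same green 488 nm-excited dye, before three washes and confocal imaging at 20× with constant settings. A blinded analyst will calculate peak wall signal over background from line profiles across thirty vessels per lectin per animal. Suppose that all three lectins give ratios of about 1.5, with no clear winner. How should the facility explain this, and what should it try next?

Let's be a glycoprotein on a capillary wall. Saline sweeps the blood away, and within minutes paraformaldehyde starts fixing us in place, with our sugars largely intact. Then we spend the night in 2.5% glutaraldehyde. Hour by hour, it crosslinks our amines and those of every protein in the surrounding brain, building conjugated products that fluoresce strongly in green under blue light. The saline rinse removes free fixative but leaves those products, along with tethered reactive aldehydes. The whole section glows before any lectin arrives.

Now let's be the lectin. We have an hour to enter a tightly crosslinked slice, and leftover aldehydes may grab our lysines anywhere along the way. That can weaken wall staining and add background. Still, vessels opened at the cut surface remain accessible, so poor penetration alone is unlikely to flatten three different lectins to the same value.

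Is the glow large enough to do that? As a rough illustration, suppose our lectins give wall signals of 5, 8 and 11 over a background of 1. If we add 15 units of autofluorescence everywhere, the ratios become about 1.25, 1.4 and 1.6, and a twofold difference almost disappears. The brain's native fluorescence after paraformaldehyde alone is usually too modest for this, but a rise of tenfold or so is quite plausible after overnight unquenched glutaraldehyde. Constant settings simply record it in every group.

So we should read the tie as most likely caused by glutaraldehyde autofluorescence, which leaves the lectins unranked. First we image a section without lectin at the same settings, expecting a background nearly as bright as in the stained ones. Then we repeat the comparison with post-fixation in 4% paraformaldehyde alone. To rescue existing tissue, we can try fresh sodium borohydride, about 1 mg/mL, before staining, ideally with a far-red dye on all three lectins. Glycine would block leftover aldehydes but would not remove much of the glow.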